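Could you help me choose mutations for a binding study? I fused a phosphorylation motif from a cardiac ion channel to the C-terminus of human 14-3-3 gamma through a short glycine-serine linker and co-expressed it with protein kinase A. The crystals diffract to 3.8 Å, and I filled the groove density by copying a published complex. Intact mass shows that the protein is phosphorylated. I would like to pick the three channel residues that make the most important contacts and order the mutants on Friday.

Before choosing contacts, establish which residue carries the bound phosphate. The kinase may also modify a linker serine just before the motif's arginines, and that segment can bind backwards. Your copied model would then suggest false contacts. Evidence for this is thin, but your map cannot readily reveal the sequence.

List every serine and threonine in the tail, noting arginines two or three positions away on either side. Calculate maps without peptide, then find the conserved C-terminal tryptophan of each nearby subunit, including symmetry mates.

Most importantly, trace the density from tryptophan to phosphate and count residues. A residue n positions later reaches at most about 3.5 × n Å between alpha carbons. A long distance excludes early candidates, while a continuous path too short for your intended site points to the linker.

For each groove, refine feasible candidates identically in both directions and compare omit density and geometry. Locate the phosphates by mass spectrometry, remembering that modification does not prove binding.

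Order mutants if the intended assignment holds. Otherwise, first recrystallize with a linker lacking serine and threonine.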